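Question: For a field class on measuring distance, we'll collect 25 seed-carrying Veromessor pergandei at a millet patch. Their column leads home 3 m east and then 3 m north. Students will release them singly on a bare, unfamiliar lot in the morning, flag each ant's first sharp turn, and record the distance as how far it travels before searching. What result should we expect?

Best answer: Your stopping signal is an event that also happens on a successful trip. When a route has a corner, a traveller may turn either because its directions have run out or because it has moved on to the next one. The position of the turn can't separate these, and stopping there throws away the evidence that could.

Expect the ants to head east, with the flags averaging somewhere around 1.2–2.4 m out. That figure is a known peculiarity of this species, which turns at about 40–80% of the way to the bend, possibly because the pheromone is missing. Your students would conclude that the ants give up before finishing even one leg. Yet many are likely to be setting off north. They can take up the next leg with no trail or familiar view, probably cued by an internal tally of their movement, so the flags would put search a whole segment too early.

Have the class follow each ant for five minutes, flagging every turn greater than 60° that persists for at least 20 cm. They should take a compass bearing from each flag to the next, pool the second segments, and do a Rayleigh test, then repeat for the third. A significant cluster whose 95% confidence interval matches north supports retracing, however short the eastward run was. Distance before search should include that segment and end where the bearings spread around the compass, most likely at the second flag.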